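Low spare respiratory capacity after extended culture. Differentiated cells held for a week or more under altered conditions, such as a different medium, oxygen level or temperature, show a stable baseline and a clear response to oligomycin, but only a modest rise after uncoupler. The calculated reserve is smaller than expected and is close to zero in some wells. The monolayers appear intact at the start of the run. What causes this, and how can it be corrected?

The usual cause is an underestimated maximum, because uncoupler conditions chosen for standard cultures often stop being optimal after adaptation. Both too little and too much FCCP give a weak rise, so retitrate from about 0.25 to 3 µM in the adapted cells, going higher if serum or BSA is present. Include wells without oligomycin, which can suppress the subsequent peak, and take the maximum from those if they respond better.

Next, consider fuel supply. Use fresh medium at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, and test palmitate-BSA with carnitine for cells that favor fat.

If baseline rates are high, inspect the raw oxygen traces. Very low or flattening levels after uncoupler indicate oxygen depletion, which calls for fewer cells, shorter measurements and longer mixing. Examine the wells afterward too, since older monolayers can lift during mixing. Coating and gentler washes help, and empty injection ports should be confirmed for any isolated nonresponders.

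If the cells were cultured cool, assay them and their controls at both culture temperatures. Adipocytes adapted to 31°C can run near their ceiling at 37°C, masking reserve, though other cell types may differ.

Finally, the low reserve may be real, because a higher baseline shrinks it even when the maximum is unchanged. Compare absolute basal and maximal rates per cell. If one plate testing dose, oligomycin and substrates brings no improvement, assay permeabilized cells with ADP and defined substrates to separate limited fuel delivery from limited respiratory capacity.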